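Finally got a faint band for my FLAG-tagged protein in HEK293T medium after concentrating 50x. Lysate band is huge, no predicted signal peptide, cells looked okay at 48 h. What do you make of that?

My best bet is leakage from a few dead cells. With that much expression, even 1% lysis could give your band while the culture looks healthy, so a trace in concentrated medium doesn't establish secretion.

- To test leakage, blot known fractions of lysate and concentrated medium for FLAG and tubulin, and measure LDH in unconcentrated medium against a medium-only blank. Express each as a share of its total, using unsaturated bands and correcting for concentration and loading. Similar percentages released point to lysis.
- To exclude carried-over cells and debris, spin at 300 g, then 2,000 g, before concentrating.
- Unconventional secretion becomes plausible if release clearly exceeds those markers. A 100,000 g spin and protease protection would then test for vesicles.

Next time, use less DNA, wash gently at 24 hours, and collect for 4 to 6 hours in serum-free medium. Cotransfect cytosolic GFP as an overexpressed leakage control.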